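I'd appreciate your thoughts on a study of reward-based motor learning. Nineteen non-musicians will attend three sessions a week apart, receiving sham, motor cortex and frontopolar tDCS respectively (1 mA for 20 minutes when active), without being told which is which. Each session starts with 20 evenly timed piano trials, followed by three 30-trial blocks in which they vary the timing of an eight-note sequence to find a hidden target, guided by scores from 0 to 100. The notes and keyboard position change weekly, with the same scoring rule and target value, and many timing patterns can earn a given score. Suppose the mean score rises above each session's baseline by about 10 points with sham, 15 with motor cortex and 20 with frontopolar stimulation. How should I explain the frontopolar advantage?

I notice that everyone receives sham in week one, motor cortex stimulation in week two and frontopolar stimulation in week three, so stimulation is completely tied to practice. Could practice plausibly add five points a week? The notes and keyboard position change, but the scoring rule and target do not. Someone who discovers that a certain kind of uneven timing pays can try it immediately the next week. Because many patterns earn the same score, they need only remember a general strategy.

I wonder whether subtracting each session's baseline removes this, but those trials are evenly timed by instruction. They cannot reveal what someone knows about the target, so the retained knowledge appears entirely as improvement. Concealing the condition doesn't prevent that either. A first session yields ten points, so carrying over enough to add five more is quite plausible.

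I would not attribute the advantage to frontopolar stimulation. The steady rise of 10, 15 and 20 is most simply explained by accumulated learning, and this design cannot separate any tDCS effect from it. Higher scores in the first few rewarded trials of later sessions would support carryover. To test stimulation, counterbalance the six possible orders, vary the target between sessions and include session number in the analysis.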